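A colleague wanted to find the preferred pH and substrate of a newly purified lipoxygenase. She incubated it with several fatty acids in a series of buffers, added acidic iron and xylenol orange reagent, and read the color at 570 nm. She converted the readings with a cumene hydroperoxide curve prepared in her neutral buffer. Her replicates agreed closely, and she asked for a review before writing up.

The activities cannot be ranked yet, because the color produced per micromole of hydroperoxide depends on the sample's buffer and pH. Even with a large excess of acid in the reagent, the response can differ about twofold, enough to create a false optimum. Replicates all share this bias, so their agreement is no reassurance.

She should repeat the assay with standards and a blank in every buffer at every pH, matching the batch and concentration used in the reactions. After fitting each linear region separately, she should calculate concentration as (sample absorbance − no-enzyme control absorbance) / matching slope, and only then compare rates.

The substrate ranking needs a further correction, since fatty acid hydroperoxides give roughly half to four-fifths of the cumene response. She can calibrate with each actual product, or measure it alongside cumene hydroperoxide and multiply her cumene equivalents by (cumene slope / product slope).

Evidence for the buffer effect is limited to cumene hydroperoxide, so she should also confirm that a known concentration of her product reads correctly in each buffer.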